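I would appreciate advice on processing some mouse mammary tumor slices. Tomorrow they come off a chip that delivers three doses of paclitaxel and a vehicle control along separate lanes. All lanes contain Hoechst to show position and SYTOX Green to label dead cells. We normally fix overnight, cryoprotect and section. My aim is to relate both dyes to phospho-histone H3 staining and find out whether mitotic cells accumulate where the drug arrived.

Hoechst and SYTOX Green can remain localized all the way through fixation and cryosectioning, yet spread to all nuclei when the sections are wetted. Residual dye probably reaches cells that are now uniformly dead and permeable. Imaging after staining could therefore blur your lanes and exaggerate death. Even a preliminary look in buffer is unsafe, so record both dyes dry.

1. Photograph each slice intact tomorrow. After your normal processing, take serial sections perpendicular to the lanes.
2. Let frozen slides warm in a shut desiccant box as protection from condensation, then air-dry them in darkness.
3. Acquire Hoechst, SYTOX Green and the tissue outline across each bare section, with no liquid or coverslip. Proceed only when you can identify the lanes and the labeled surface that faced the chip.
4. Stain that section for phospho-histone H3, adding a nuclear counterstain if you wish. For any slide wetted too soon, obtain the map from an adjacent dry section.
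5. Overlay the images using tears, holes and borders. Keep the phospho-histone signal out of this decision.
6. Mark lane centers on the dry image and copy them across. In strips of constant width and depth, divide positive area by tissue area, then compare each dose with vehicle.
7. Verify that the bands agree with the chip layout and your photograph, and that overlay error is small relative to a strip.

Exposure can extend several hundred micrometers beyond a lane. Run your highest dose in an isolated lane and use the extent of the response to judge your spacing. If you also want dye penetration depth, freeze an extra slice promptly, unfixed.

The spreading has been described only qualitatively, and its rate and cause are unconfirmed. Imaging one spare section before and after wetting will show how your tumors behave.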